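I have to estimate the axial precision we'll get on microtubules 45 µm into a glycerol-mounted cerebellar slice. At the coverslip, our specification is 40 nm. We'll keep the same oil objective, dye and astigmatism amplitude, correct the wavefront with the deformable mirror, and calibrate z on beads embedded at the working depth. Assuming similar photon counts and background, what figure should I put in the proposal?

My first thought is 40 nm again, but I'm counting on a local calibration to make up for a changed optical path. Calibration only tells me how steeply a signal responds to position. If the response has flattened, the same measurement noise translates into a larger position error, however accurately I know the curve.

My signal is wx − wy. At 45 µm, the mirror will leave higher-order spherical aberration that suppresses this width difference, despite the near match of glycerol to oil. Embedded beads can remove the scale error, but if the slope halves, my axial error roughly doubles. So I expect worse than 40 nm, and promising that figure could commit us to separating filaments that we can't resolve. How much worse depends on our optics.

I should restore the slope by applying more astigmatism at depth. I'll simulate spots at 45 µm, take out only our correctable modes, and raise the amplitude until the fitted width curve follows the coverslip one. Then I'll apply that value on top of the correction and check the curve on the embedded beads. The proposal will quote the z scatter of repeated localizations at that setting, at realistic photon counts.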